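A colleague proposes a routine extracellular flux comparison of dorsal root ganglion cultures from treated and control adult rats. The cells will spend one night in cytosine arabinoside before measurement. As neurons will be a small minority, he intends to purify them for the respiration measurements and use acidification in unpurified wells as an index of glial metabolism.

Both choices assume that signal follows cell number, yet neuron-depleted wells show little respiration or acidification. Neurons may dominate through sheer size, or the other cells may slow down without them.

He should first wash sister wells from each group repeatedly, shortly after plating, to remove most neurons. After next-day measurement and NeuN/DAPI counting, he should scale each washed rate to the mixed wells' non-neuronal cell number and divide by the mixed rate. If those fractions cannot explain his treatment effect, I recommend skipping purification and abandoning the glial index.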